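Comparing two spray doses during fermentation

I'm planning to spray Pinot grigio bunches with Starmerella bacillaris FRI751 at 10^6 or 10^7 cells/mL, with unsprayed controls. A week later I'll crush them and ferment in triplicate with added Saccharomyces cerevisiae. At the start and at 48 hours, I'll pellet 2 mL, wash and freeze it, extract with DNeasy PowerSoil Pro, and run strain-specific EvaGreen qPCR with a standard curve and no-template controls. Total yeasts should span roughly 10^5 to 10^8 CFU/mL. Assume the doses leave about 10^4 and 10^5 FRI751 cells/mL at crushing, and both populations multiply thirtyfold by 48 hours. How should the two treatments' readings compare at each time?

At crushing, 2 mL contains about 2 × 10^4 or 2 × 10^5 target cells. Yeasts pellet readily, with grape solids helping to carry them, and washing removes sugar and soluble phenolics. Freezing after the wash leaves any released DNA in the tube, and bead beating opens the cells. Losses along this route would have to be severe to threaten detection. Assuming roughly 100 µL of eluate and 2 µL per reaction, even 10 percent recovery leaves about 40 genomes from the lower dose. Proportional losses would lower absolute counts against a pure DNA standard while preserving the ratio between doses.

The rising background of other yeasts could overload the extraction or interfere with PCR. At 10^8 cells/mL, however, the pellet holds roughly a few tens of milligrams of yeast and a few micrograms of DNA, within the kit's working range. The kit also removes inhibitors, and the target remains at least a few tenths of a percent of the yeasts at 48 hours, which is ample for specific primers. Both treatments should carry similar backgrounds at each time, so an error large enough to obscure a tenfold difference is unlikely.

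Dead cells from the spray could also contribute DNA. They would have to rival the living population to reduce the apparent growth substantially, and nothing given suggests that much persists through a week on the fruit and the wash. Any carryover should also scale roughly with dose.

The higher dose should therefore read about tenfold above the lower at both times, or about 3.3 cycles earlier. Readings should correspond to roughly 10^4 and 10^5 cells/mL at crushing, then 3 × 10^5 and 3 × 10^6 at 48 hours, with each treatment advancing by about 4.9 cycles.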